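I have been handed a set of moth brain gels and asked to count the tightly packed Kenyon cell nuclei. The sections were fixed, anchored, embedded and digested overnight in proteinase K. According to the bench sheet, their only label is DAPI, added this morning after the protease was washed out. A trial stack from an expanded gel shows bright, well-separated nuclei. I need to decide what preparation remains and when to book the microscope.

My first thought is whether the label has been through anything that would deplete it. When brain sections are immunostained before embedding, gelation and digestion remove some fluorescence, and swelling spreads the rest thinly. For such gels I would consider setting aside at least four days to repeat the primary and secondary before expansion, since digested tissue can still bind them.

Here, though, the sheet lists only DAPI, and it went on after digestion. It binds DNA directly and was never exposed to polymerization or the protease step. There is no lost antibody signal to restore, and antibodies would add nothing to this count. Swelling still dilutes the signal, but the trial stack tells me that I have enough.

I will book the microscope for this afternoon, take the remaining gels through the usual water changes, and collect stacks. I will check that deep nuclei remain distinct and use a consistent rule for those touching the edges. If I report densities, I will divide each imaged volume by the cube of that specimen's measured expansion factor.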